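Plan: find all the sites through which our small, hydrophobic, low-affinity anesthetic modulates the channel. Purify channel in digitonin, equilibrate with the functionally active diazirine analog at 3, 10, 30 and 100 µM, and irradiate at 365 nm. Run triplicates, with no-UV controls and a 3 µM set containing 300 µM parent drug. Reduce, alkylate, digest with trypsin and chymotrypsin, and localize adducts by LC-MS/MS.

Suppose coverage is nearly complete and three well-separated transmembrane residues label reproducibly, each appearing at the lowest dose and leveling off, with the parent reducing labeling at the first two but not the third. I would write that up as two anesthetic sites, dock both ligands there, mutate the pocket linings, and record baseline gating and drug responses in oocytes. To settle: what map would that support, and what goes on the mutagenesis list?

We have two kinds of evidence here, saturation and competition, and they disagree only at the third residue. The two-site reading treats failure to compete as proof of nonspecific labeling, so let's see whether that follows.

Random collisions from the detergent should give labeling that keeps rising with probe concentration. Instead, the third residue labels reproducibly at the lowest dose and levels off, just like the others. A plateau could reflect limited solubility or partitioning into micelles, so it does not prove binding, but that doubt applies to all three curves. Nearly complete coverage makes missed peptides a modest concern, and the wide separation argues against the third residue being another wall of either accepted pocket, provided that separation holds in the assembled channel.

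Now consider the competition. A hundredfold excess sounds decisive, but protection depends on each ligand's free concentration relative to its own affinity at that particular site. As a rough illustration, if the probe's dissociation constant is 3 µM and the parent's is 3 mM, adding 300 µM parent lowers probe occupancy by only about five percent. Digitonin may further reduce the free parent, and covalent capture accumulates while the competitor comes and goes. Protection at two sites therefore does not establish adequate competition at the third. Parent binding elsewhere could even increase probe affinity there and mask displacement.

The third pocket might instead prefer the diazirine analog, or bind without affecting gating. The labeling cannot settle this, but the oocyte recordings can help, and baseline gating measurements will flag mutations that simply alter the channel. Since we want every site, omission is the costlier mistake.

I would make one change and carry forward three candidate sites, two protected by parent and one apparently saturable with parent binding unresolved. All three labeled residues and their pocket linings go into docking and mutagenesis, with responses recorded for both ligands. I am confident that dropping the third is premature, though unsure whether it contributes to modulation.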